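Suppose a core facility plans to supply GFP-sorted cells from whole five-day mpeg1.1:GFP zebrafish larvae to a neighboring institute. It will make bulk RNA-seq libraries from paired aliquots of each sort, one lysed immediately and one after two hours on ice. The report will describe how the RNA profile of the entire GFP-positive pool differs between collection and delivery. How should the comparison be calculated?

Begin with what goes into a library. If cell type k supplies a fraction w(k) of the RNA, and a gene's relative abundance in that type is x(k), the expected bulk abundance is

B = Σ w(k) × x(k).

A difference in B can therefore come from the weights, from expression within cells, or from both. That matters when B is presented as macrophage expression, because whole-larva sorts of this reporter at five days include other immune cells and cells expressing skin and collagen genes. Such a claim requires a marker count of purity first.

Here the report concerns the entire GFP-positive pool, so B is exactly the quantity wanted. Losing a fragile cell type on ice and inducing a stress gene are both real changes in what the recipient gets.

For each sort, the effect is log2[B(held)/B(fresh)]. Estimate it across independent sorts by fitting the raw counts with a standard model, such as DESeq2 with the design `~ sort + holding`. Sort on GFP alone with fixed gates, and report the changes as belonging to the GFP-positive pool.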